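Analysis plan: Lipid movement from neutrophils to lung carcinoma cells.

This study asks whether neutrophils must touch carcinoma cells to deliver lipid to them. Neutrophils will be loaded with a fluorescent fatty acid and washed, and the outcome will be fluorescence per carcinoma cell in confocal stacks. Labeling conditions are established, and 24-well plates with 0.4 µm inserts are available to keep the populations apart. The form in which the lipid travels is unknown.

Fluorescence beneath an insert reflects release, passage through the pores, and uptake. Large vesicles or droplets may fail at passage, falsely suggesting contact dependence. Every insert experiment will therefore be paired with unfiltered conditioned medium at matched cell ratios.

Dye-free medium conditioned for about 24 hours will be spun at 300 × g for five minutes, checked for donors, and used fresh with its floating lipid. Recipients will receive 500 µL per well, either unfiltered or passed through a 0.4 µm filter. Internal signal will be measured at 6 and 24 hours and corrected for background. Filtration loss will equal 1 − (filtered signal / unfiltered signal). The final donor wash will control for carryover, and filtered albumin-bound probe will control for adsorption.

Signal by both routes will indicate contact-independent transfer involving some small carriers. Signal from unfiltered medium alone will also establish contact independence and suggest large carriers. Because that size inference has little direct support, particles will be isolated and imaged. If both routes are negative, direct co-culture will precede any claim about contact.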